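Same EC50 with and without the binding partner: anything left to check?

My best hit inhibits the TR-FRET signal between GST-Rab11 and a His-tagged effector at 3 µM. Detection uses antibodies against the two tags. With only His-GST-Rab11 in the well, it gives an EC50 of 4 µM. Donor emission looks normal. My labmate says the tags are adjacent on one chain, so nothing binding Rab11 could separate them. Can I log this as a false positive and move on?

Not yet, because you removed the effector but left the protein your compound may bind. Your labmate is assuming that all transfer happens within one chain. GST forms dimers, so some may occur between chains, and a Rab11 ligand could affect how they associate. That is only a plausible mechanism, but it would explain both EC50s with one binding event.

Hold on to the hit and get some His-GST lacking Rab11. Find the His-GST-Rab11 concentration that reproduces your primary signal, and use His-GST at that concentration too. Keep the antibodies and buffer identical, and run the three dose responses together.

If His-GST also falls at a few micromolar, log the artefact. If it is unaffected, you have a candidate Rab11 binder, and the next experiment is thermophoresis or SPR on Rab11 with no GST attached.

How often such candidates prove real is unknown, and aggregation or denaturation remains possible. If yours binds, follow with endogenous co-immunoprecipitation normalised to bait recovery, then a cellular test of Rab11 function.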